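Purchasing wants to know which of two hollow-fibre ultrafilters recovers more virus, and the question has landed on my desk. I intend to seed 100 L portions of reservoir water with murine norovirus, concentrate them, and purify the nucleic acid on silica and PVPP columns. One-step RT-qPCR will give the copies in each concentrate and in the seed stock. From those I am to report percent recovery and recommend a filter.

Recovery is 100 × copies recovered/copies seeded. The stock is clean and the concentrate is not, so anything that delays only the concentrate's Ct gets blamed on the filter. Three cycles would make recovery look about eight times worse.

The mix therefore comes first. Murine norovirus reads several cycles earlier with T4 gene 32 protein (gp32) in at least one column-purified source water concentrate. BSA by itself shifts it a cycle at best, so that customary addition could leave most of the gain unclaimed. The benefit is not consistent across laboratories, and I need to see it on our bench.

1. I will add equal murine norovirus RNA to clean water and to purified extract from an unseeded reservoir concentrate.
2. On a single plate, I will run each in triplicate with and without 25 ng/µL gp32, holding our usual BSA constant. Unspiked extract and no-template wells go alongside.
3. I will count gp32 as helpful if it restores detection in the extract or lowers its Ct by more than the replicates scatter.
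4. I will measure stock, standards and concentrates in the same mix. Should gp32 also improve clean reactions, using it on concentrates alone would exaggerate recovery.
5. I will run an RNA spike for each extract, allowing for the seeded virus already there. If the spike is more than about 2 cycles behind water, I will try diluting or repurifying, then measure again.
6. I will also seed a portion of blank concentrate just before extraction. Many concentrates run about 3 to 10 cycles late on this control, extraction loss included, even with gp32 and BSA together. If it is late while the RNA spike is not, I will look for loss during extraction before faulting the filter.

If step 3 is satisfied, both filters get compared with gp32 in every well. If not, they get compared in our usual mix, after I have dealt with any lagging extracts.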